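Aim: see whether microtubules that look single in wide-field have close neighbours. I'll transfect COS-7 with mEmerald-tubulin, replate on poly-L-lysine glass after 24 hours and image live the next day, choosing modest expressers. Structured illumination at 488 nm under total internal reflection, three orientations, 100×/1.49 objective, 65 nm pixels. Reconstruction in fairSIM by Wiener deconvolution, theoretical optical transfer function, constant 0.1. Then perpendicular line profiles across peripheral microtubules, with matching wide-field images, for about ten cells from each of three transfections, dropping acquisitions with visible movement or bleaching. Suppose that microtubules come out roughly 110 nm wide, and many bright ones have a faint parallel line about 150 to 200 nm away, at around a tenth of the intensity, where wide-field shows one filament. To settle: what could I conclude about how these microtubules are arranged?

A reconstructed image shows the fluorophore distribution convolved with the effective point spread function of the optics and processing together. A microtubule is only 25 nm wide, so its profile is essentially that function's response to a line. The useful question is what one entirely isolated microtubule would look like.

Wiener reconstruction joins shifted frequency bands, weighted by the assumed transfer function. A theoretical function seldom matches a real 1.49 objective, and with a fixed regularisation constant the combined spectrum can retain bumps and shoulders. These produce side lobes, which along a filament become parallel lines roughly one to two resolution widths away. An offset of 150 to 200 nm at a tenth of the peak fits well. Such lines would clear the noise mainly beside bright filaments, vanish in wide-field and recur in every transfection. Rejecting movement and bleaching would not remove them.

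A real neighbour draws on the same tubulin pool and should be about equally bright. It could be dimmer by lying higher in the evanescent field, but with a decay depth of roughly 100 to 200 nm, a tenfold loss requires an extra 230 to 460 nm of height. That may happen occasionally, but many neighbours holding the same height and lateral offset in thin peripheral cytoplasm is implausible.

The faint lines are therefore most likely reconstruction side lobes, and they do not support pairing or bundling. The images are consistent with single microtubules, although partners closer than about 110 nm would remain unresolved. The raw data should be reconstructed with a measured transfer function and varied Wiener and apodisation settings, with isolated sub-resolution beads processed identically. Ghosts will scale with the parent's brightness, follow its bends, change with processing and often appear on both sides. A credible neighbour will have comparable brightness, persist across reconstructions and somewhere diverge or end independently.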